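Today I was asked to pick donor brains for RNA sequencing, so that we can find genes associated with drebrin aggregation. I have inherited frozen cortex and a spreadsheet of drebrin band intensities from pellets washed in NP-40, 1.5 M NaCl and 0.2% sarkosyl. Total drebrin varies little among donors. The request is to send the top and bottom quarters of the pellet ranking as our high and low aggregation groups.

Everything downstream depends on those labels, and they could be backwards. Drebrin binds F-actin, which can survive these washes. My low group might have lost functional drebrin while gaining aggregates.

I need a pellet with no detectable actin that still holds a known aggregate. I'll pilot this at 0–4 °C in 50 mM HEPES, pH 7.5:

1. Extract 10% homogenate twice with 0.5% Triton X-100 (20,000 × g, 20 minutes).
2. Wash twice with 1.6 M sucrose and 0.5% Triton, spinning from here on at 130,000 × g for 45 minutes.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin and rewash without DNase.
4. Wash twice with 0.5% sarkosyl, then dissolve in 8 M urea with 1% SDS.

I'll wash harder if actin lingers, and more gently if the reference aggregate disappears. A reversal is only a possibility for drebrin, so I'll blot totals and both pellets for every donor. The sequencing groups will come from the stringent bands, scored blind as present or absent if faint.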